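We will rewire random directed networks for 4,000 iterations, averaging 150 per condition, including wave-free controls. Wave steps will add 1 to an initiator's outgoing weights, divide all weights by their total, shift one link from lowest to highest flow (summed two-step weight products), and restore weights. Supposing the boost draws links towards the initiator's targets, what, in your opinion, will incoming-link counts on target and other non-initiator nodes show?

Consider what a node experiences during one wave step. If it is a target, its incoming link from the initiator briefly becomes heavier, strengthening the two-step paths that use that link. All weights are then divided by the same total, one link moves, and the weights are restored. The rewiring decision is made while the boost is present, and only the changed connection persists into the next step.

Renormalisation might appear to disadvantage other nodes, since their weights shrink without any boost. However, dividing every weight by a total S divides every two-step product, and hence every summed flow, by S squared. The lowest and highest flows remain the same candidates, so exactly the same link moves as would have moved without normalisation. Division creates or deletes no links, and restoration prevents shrinkage from accumulating over 4,000 iterations. Its contribution to incoming-link counts is therefore zero under this rule.

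A node can also gain links without waves, because flow-based rewiring tends to favour nodes that are already well connected. The wave-free controls capture that tendency, provided targets are identified by the same rule and at the same stage in both conditions. Individual networks may develop different hubs, but averaging 150 should expose a systematic attraction towards targets.

Under the stated supposition, target nodes will finish with more incoming links on average than both the other non-initiator nodes and their counterparts in wave-free networks. Because each step only relocates a link, the total is conserved, so the remaining nodes must collectively lose what the targets gain. Other non-initiators should therefore fall below their control values, only slightly per node if they greatly outnumber the targets. That decline is a real redistribution caused by the boost, and the counts will show it even though the weights have been restored.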